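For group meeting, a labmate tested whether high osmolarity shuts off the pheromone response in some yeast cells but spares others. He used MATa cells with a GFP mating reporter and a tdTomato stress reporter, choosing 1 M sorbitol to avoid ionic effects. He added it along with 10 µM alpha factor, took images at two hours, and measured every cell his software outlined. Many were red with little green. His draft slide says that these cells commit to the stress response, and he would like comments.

The slide's conclusion is premature, because the software outlines dead cells as well as living ones. Avoiding ions was understandable, but sorbitol with high-dose pheromone can kill roughly a third of a culture by this time. Those cells stop producing GFP and may emit red light unrelated to tdTomato, which would look just like commitment.

He should repeat the experiment with 0.75 M KCl, where losses are typically about fivefold lower. To do so, he can mix culture 1:1 with normal-strength synthetic complete medium containing 1.5 M KCl and 20 µM alpha factor. Evidence across strains is thin, so he needs his own dead counts for the combination, each single treatment and untreated cells. He should use 0.01% methylene blue and score the blue fraction among several hundred cells.

He should also treat a reporter-free strain identically, since any red cells there cannot be expressing tdTomato. Dead cells must be removed by a reporter-independent criterion, with their share stated on the slide. Sorbitol can remain as a non-ionic control if he analyzes survivors only. Commitment is worth discussing only if a living red-only group persists.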